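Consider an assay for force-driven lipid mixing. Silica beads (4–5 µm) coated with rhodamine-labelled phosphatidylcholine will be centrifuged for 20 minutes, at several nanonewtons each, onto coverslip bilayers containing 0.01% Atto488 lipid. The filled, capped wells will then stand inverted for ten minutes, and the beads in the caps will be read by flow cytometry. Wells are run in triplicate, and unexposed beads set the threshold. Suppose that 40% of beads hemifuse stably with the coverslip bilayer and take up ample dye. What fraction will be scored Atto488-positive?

The thing to follow is which beads reach the cap. A stably hemifused bead has its outer leaflet continuous with the upper leaflet of the coverslip bilayer. The connection that lets dye in therefore also anchors the bead.

You press the beads on with several nanonewtons, but remove them with gravity alone. A 4–5 µm silica bead has a buoyant weight of roughly 0.3–0.6 pN, around ten thousand times less. Even pulling a tether from a fluid membrane generally takes several to tens of piconewtons, and supported bilayers are more constrained. Gravity would need to be at least an order of magnitude stronger to compete. Unattached beads, meanwhile, settle at roughly 10 µm per second, so ten minutes carries them several millimetres towards the cap. Your collection step thus selects the beads that did not stay hemifused.

The low Atto488 content could also limit detection, but you have stipulated ample uptake, and brighter labelling would not help with beads that never enter the cytometer.

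I would expect close to 0% positive, rather than 40%, apart from the threshold's false-positive tail and any beads that mixed transiently or were knocked loose. All three wells could agree, with recovery at most about 60% of input. To see the hemifused population, image the coverslip after inversion and count retained rhodamine beads that have gained Atto488. For cytometry, add a validated detachment step, such as a reverse spin, and account for both recovered and retained beads, checking that detachment does not itself transfer dye.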